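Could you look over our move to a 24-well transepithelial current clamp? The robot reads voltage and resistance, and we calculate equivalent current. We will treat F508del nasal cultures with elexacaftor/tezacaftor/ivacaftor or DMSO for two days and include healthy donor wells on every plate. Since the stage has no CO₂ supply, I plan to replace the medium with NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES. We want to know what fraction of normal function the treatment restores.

Add phosphate to that saline before you run a plate. Without it, corrector-rescued F508del-CFTR carries less current while wild-type is essentially unaffected. Your healthy wells would look fine and your fraction would probably be too low. Phosphate in the growth medium gives no protection once you replace it.

Use 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ on both sides, and reduce KCl to allow for the 4.9 mM potassium they bring. Store calcium and phosphate separately, adjust the mixture to pH 7.4 at 37°C, and check that it stays clear. Keep apical sodium, which the enhancement requires, and block sodium channels with amiloride.

Give every well the same solutions. Calculate equivalent current as V/R, and take I as its fall on adding CFTRinh-172 after stimulation. The forskolin step alone misses current already flowing in triple-treated cells. Report 100 × I(treated)/I(healthy), with DMSO beside it.

The evidence is limited and comes from Ussing chambers, so split your first plate between salines with and without phosphate, matching potassium, chloride and pH. Expect the treated wells to gain current and the healthy wells to change little.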